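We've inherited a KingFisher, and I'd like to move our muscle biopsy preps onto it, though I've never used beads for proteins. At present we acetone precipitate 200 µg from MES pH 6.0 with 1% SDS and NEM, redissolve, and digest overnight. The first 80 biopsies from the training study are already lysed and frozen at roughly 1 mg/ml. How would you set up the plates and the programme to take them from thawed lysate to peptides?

I'd use SP3, in which ethanol drives protein onto magnetic carboxylate beads, directly from your existing buffer. Protocols usually specify pH 7 or above, but capture is efficient in pH 6.0 MES with SDS and NEM, so leave the pH as it is. Take 100 µg per biopsy, ample for most analyses, and keep the rest. Warm the lysates until the SDS dissolves, sonicate to shear any intact DNA, which interferes with binding, then spin out debris.

Assuming a Flex with a 96 deep-well head, load a tip comb and these plates:

- The bead plate holds 1 mg rinsed Sera-Mag beads in 200 µl water per well, for collection first.
- The binding plate holds 100 µl lysate and 150 µl absolute ethanol, added just before starting. Mix at medium speed for ten minutes.
- Three wash plates each hold 500 µl of 80% ethanol. Mix slowly for two minutes each without releasing the beads.
- The digestion plate holds 150 µl of 50 mM TEAB with 2 µg trypsin/Lys-C. Release the beads here.

Seal and shake overnight at 37 °C off the instrument to limit evaporation. Remove the beads magnetically, acidify and desalt. If enrichment requires 200 µg, double the beads, binding volumes and enzyme. Keep any reduction and second alkylation you currently do, placing them after the washes and repeating the cleanup before digestion.

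First compare spare lysate against acetone precipitation for yield and missed cleavages. If recovery is poor, try binding in 70% acetonitrile. Then run all 80 in randomised positions with pooled controls and blanks.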